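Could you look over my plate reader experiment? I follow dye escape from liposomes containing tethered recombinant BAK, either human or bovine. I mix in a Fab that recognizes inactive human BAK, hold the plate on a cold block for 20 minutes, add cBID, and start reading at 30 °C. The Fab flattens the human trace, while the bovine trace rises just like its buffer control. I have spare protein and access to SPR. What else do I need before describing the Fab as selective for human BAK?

Incubate the Fab with the BAK liposomes at 30 °C before adding cBID, and judge selectivity from that run. Bovine BAK may bind slowly and leave the cold block mostly unoccupied. Activation then competes with binding and can remove the epitope, while escaped dye cannot be recovered. The human trace only establishes that your Fab is functional.

1. Prepare two plates, each containing both orthologs with and without Fab. Hold one cold and one at 30 °C for 30 minutes. Try 0.1 mg/mL Fab, an unoptimized starting amount borrowed from membrane assays.

2. If you obtain SPR rate constants, estimate equilibrium occupancy as C/(C + KD), where KD = koff/kon. Reaching 95% of that level takes about 3/(kon × C + koff). C is the concentration of binding sites, roughly 2 µM for this amount of Fab, and must be in excess over BAK. A KD near 2 µM would leave half the BAK free however long you waited. Soluble-protein constants at 25 °C are rough guides for liposomes and do not apply on the cold block.

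3. Take aliquots after each pre-incubation and check binding by native gel shift.

4. Add cBID and read both plates at 30 °C. Include equally warmed wells without cBID, with and without Fab, to detect heat activation or leakage. If the preparation deteriorates during warming, this approach is unsuitable.

5. Look for binding and inhibition to increase together. If inhibition is incomplete, prolong the warm step until binding levels off, and then add more Fab.

6. State the temperature, time and concentration with your conclusion. Your current negative remains inconclusive.

Similar epitopes can bind at different rates, possibly because an adjacent loop must move aside. That mechanism is a hypothesis, and support for warming comes from a single antibody, so let your binding check decide. Warming cannot supply a missing epitope.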